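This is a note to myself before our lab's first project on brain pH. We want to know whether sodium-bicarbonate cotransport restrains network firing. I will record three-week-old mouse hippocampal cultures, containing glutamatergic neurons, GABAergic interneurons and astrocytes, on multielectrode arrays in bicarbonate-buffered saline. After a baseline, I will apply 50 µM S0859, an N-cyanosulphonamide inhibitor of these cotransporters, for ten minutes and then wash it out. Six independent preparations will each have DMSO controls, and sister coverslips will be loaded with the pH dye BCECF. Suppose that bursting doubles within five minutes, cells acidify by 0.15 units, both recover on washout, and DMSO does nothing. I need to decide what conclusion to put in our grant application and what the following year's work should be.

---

Suppose we write down that bursting doubled. The story we would like is that S0859 blocked cotransport, the cells acidified, and firing rose as a result. Which of those links would we have observed? Really we would have two effects of one compound, measured on separate samples, and either could occur without the other.

Solvent is covered by DMSO, and drift or lasting damage fits poorly with recovery on washout. Six preparations make a fluke unlikely. But a reversible action on another protein would pass every one of those checks.

The direction bothers me as well. From general physiology, acidification usually dampens neuronal firing. Cotransport could still restrain a network through astrocytes or interneurons, but heavy bursting itself acidifies neurons, so the pH change might be the consequence. BCECF therefore does not even establish that the intended target was blocked.

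What else doubles bursting within minutes and washes out? In a culture containing interneurons, partial block of GABA-A receptors would do exactly that, with acidification following. I do not know that S0859 blocks them, but 50 µM of a lipophilic compound leaves ample room for such an action. I do know that it can inhibit monocarboxylate transporters, so selectivity cannot be assumed. Simply removing bicarbonate would be an ambiguous test, because that also changes buffering and GABA responses.

The quickest discriminating experiment is to record currents evoked by applied GABA, with and without S0859, under voltage clamp in strongly buffered, bicarbonate-free solutions. Cotransport is then largely idle, so a rapid reduction would point to direct receptor block. That should happen before submission. A negative result would clear only that suspect, so the year should centre on knocking down the candidate cotransporters and asking whether their loss reproduces the bursting and removes the response to the drug.

For the grant, I would say that S0859 reversibly increases bursting and lowers intracellular pH, with restraint by cotransport as the hypothesis to be tested. I think an off-target explanation is at least as likely, and the year should not depend on its being wrong.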